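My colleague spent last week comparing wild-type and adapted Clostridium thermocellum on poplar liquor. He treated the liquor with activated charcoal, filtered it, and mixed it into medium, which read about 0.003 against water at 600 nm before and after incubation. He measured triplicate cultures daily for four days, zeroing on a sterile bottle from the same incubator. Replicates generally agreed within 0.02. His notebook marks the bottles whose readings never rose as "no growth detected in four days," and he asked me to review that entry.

The entry is sound. Flat readings become ambiguous when poplar liquor contributes appreciable color, because either strain may fade that color while multiplying, and a sterile bottle cannot mimic this. A verdict then requires subtracting each culture's supernatant reading or measuring biomass independently.

His medium had only about 0.003 absorbance units to lose. Even complete bleaching would shift a reading by much less than the 0.02 spread among replicates. Zeroing on the sterile bottle was therefore appropriate, and I would approve the entry as written, including its four-day limit.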